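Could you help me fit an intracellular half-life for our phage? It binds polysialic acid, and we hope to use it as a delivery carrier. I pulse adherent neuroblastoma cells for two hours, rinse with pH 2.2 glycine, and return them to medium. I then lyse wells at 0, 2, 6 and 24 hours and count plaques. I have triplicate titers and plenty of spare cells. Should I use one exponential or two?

Repeat the time course before choosing. Acid can leave this kind of phage on the surface and injure the cells, so an apparent fast phase might just be external particles detaching. Proteases are a poor substitute because they inactivate the phage only partly.

End the pulse with two medium washes, then displace bound phage with three five-minute incubations in fresh medium containing 1 mg/mL polysialic acid at 37 °C. Wash five times with PBS and start the chase clock there, since uptake can continue during displacement.

At each harvest, trypsinize paired wells, pellet the cells and wash twice. Lyse one sample for an hour at room temperature in 2% sodium deoxycholate, 10 mM Tris-HCl and 2 mM EDTA, pH 8.0, having checked that your phage tolerates this. Leave its partner intact, and calculate lysed PFU minus unlysed PFU.

Fit those differences only where the unlysed share is small. Support for this approach comes from one phage and cell line, so confirm that cells loaded at 4 °C strip to background. Start with one exponential, and report the half-life as that of infectious phage, since plaques miss inactivated particles.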